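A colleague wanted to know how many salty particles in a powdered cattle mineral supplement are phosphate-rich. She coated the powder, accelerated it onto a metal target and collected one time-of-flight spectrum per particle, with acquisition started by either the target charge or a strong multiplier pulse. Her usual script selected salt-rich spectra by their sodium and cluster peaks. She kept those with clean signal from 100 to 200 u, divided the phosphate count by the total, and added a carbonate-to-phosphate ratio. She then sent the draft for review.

Split the spectra by trigger mode before dividing anything, because probably only the impact-triggered ones allow a fair comparison. A recording started at the multiplier omits the triggering ion and everything lighter, which for salty particles usually means losing Na⁺ at 23 u. Chloride and carbonate particles remain recognizable through their clusters. Phosphate particles lack those clusters and may never enter the salt-rich class. Her quality screen covers the phosphate peaks at 125, 165 and 187 u, but cannot restore a missing low-mass line.

The revision should go as follows.

1. Read each trigger mode from the metadata, or from whether the early lines appear, and tabulate subtype against mode.

2. Find f, the impact-triggered share of the salt-rich class. If all k phosphate spectra are impact-triggered, the chance probability is f^k. If only most are, use the binomial tail.

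3. If the association is strong, count only impact-triggered spectra. With k phosphates among N salt-rich spectra, report p = k/N with standard error √[p(1−p)/N], or an exact binomial interval for small counts. An f near one third can roughly triple the answer, but she must measure her own factor.

4. Recount carbonates in that same subset, since her ratio is probably too high. Multiplying it by f is only a rough substitute.

5. Give the original fraction as a conservative low estimate, and check whether the conclusions survive it.

The explanation is plausible but has not been directly tested, so she should confirm it on her instrument before adopting the correction. She can crop impact-triggered spectra just after Na⁺ and rerun the script, then search rejected ion-triggered spectra for the phosphate pattern. If all subtypes are recognized equally well in both modes, no restriction is needed. The draft should also state that restriction overcorrects if phosphate particles trigger on impact more readily than the others.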